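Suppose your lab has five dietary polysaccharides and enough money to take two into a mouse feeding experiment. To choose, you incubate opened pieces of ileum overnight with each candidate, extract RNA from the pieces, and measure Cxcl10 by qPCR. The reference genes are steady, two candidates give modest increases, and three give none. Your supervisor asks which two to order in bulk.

You cannot choose yet, because you have ranked only what the forceps picked up. During a night in culture, ileum drops villi into the medium, along with their epithelial and immune cells. A candidate acting there could come last on your list.

So repeat the screen and keep the liquid. Pool each well's medium with cold PBS rinses of the tissue and well, using wide-bore tips. Try five minutes at 500 × g and 4 °C, checking by microscopy that this brings the villi down. Lyse that pellet at once, and extract the wall in another tube. Give every candidate and its control both patch-bearing and patch-free pieces from each mouse. Otherwise, a candidate might win just by landing on pieces with Peyer's patches, whose villi can respond more.

Why not combine the tubes? If villi supply a tenth of baseline target transcripts and rise fivefold, the mixture rises only 1.4-fold.

Calculate 2^−ΔΔCq per mouse, and compare candidates within each fraction and piece type. Examine them all before ordering, since different stimuli can act in different compartments.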